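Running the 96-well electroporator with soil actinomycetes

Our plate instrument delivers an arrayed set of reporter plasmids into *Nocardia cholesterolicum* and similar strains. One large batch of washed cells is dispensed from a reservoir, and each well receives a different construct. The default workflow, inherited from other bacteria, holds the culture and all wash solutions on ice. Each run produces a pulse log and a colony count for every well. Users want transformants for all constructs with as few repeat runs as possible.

1. Override the default and begin with room-temperature washes for clump-prone strains. Cold washing can aggregate *N. cholesterolicum* and reduce its yield, and here one poor batch affects every well.
2. Collect the cells without prior icing. Rinse them three times in deionized water and once in 10% glycerol, watching how each pellet disperses, because this should guide your choice of temperature.
3. View a drop under the microscope before filling the reservoir. Aggregates dispense unevenly and probably shelter cells from plasmid in a well just as in a cuvette, so simply rerunning empty wells leaves the problem in place.
4. Cool only the completed suspension and dispense it immediately, as frozen storage has not been validated.
5. Before committing the array, run one control plasmid with cold-washed and room-temperature-washed portions of the same culture, equally dense and equally chilled. Add wells without DNA. This check matters because the evidence is confined to one strain in cuvettes.
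6. Compare colonies ÷ (µg DNA × fraction plated) across independent cultures, since wells from one batch share its preparation. Choose the wash temperature before optimizing the plate's pulse.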